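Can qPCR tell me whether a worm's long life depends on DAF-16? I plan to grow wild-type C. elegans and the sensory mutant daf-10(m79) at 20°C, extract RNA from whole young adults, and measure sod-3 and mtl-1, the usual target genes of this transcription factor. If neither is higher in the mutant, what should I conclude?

Keep DAF-16 in play. In that mutant, under those conditions, neither transcript rises, yet most of the extra lifespan requires DAF-16.

Ask the question genetically. Cross in a daf-16 null allele such as mu86, and measure lifespan in wild type, daf-10, the null and the double mutant. Calculate the percentage gain of daf-10 over wild type, then that of the double over the null. A smaller second gain means partial dependence, and no gain means complete dependence. This tests need, without showing that DAF-16 is more active. Base your conclusion on those four strains.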